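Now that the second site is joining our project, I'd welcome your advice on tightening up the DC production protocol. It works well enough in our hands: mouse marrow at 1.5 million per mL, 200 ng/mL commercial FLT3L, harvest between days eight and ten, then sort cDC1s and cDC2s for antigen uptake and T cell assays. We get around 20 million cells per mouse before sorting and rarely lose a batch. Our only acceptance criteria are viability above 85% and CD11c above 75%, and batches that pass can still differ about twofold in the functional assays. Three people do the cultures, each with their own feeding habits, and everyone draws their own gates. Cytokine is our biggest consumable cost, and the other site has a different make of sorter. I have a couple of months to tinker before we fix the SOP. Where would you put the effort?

I'd put most of the effort into defining the cells that enter your assays. Viability and CD11c miss subset balance, precursor content and spontaneous maturation, and either of the last two could explain a twofold difference after sorting.

Start with gating, because it's cheap. Have all three people analyse the same files, then agree a template covering B220, CD11c, MHCII, XCR1, CD24, SIRPα, CD115 and CX3CR1. CD115+ CX3CR1+ precursors can fill half the MHCII-high cDC2 gate, and they capture antigen avidly but prime poorly, so check whether their share tracks your variation. Stain cold, as CD115 is labile, and sort cDC2s as double negatives. Only then separate mature cells with CD83 or CD86, since excluding mature cells alone enriches precursors. Next, split one marrow pool between operators to see how much handling matters, and fix one vessel, feeding schedule and harvest day.

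Then titrate FLT3L at 50, 100 and 200 ng/mL across three preps, judging sorted yield and function. Reserve one lot each of cytokine and serum for both sites. Producer cell supernatant is cheaper, but only worthwhile if someone will assay every batch.

Spend the second month on transfer. Send frozen aliquots of pooled reference marrow and run three batches at both sites. Define gates using FMOs and reference populations, since voltages won't transfer between sorters, and match nozzle size, ideally 100 µm, and post-sort purity, say 95%.

Use those runs to set provisional limits for subset yield, precursor frequency, percentage CD86-high and function relative to the reference. Run the T cell assays with one frozen responder batch and a fixed delay after sorting, since some of your variation may come from the assay itself.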